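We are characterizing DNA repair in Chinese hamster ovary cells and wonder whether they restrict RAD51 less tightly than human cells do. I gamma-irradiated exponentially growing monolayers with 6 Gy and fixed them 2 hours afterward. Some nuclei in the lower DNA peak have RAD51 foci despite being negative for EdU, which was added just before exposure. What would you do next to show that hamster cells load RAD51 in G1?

Nuclei like these can arise when a G1 cell recruits RAD51, or when a damaged G2 or mitotic cell divides. In the second case, both daughters land in the lower peak, unlabeled because their mother had finished replicating.

To distinguish these origins, stop division. Titrate nocodazole around 50 ng/mL, choosing the least that makes unirradiated cells pile up in mitosis with no anaphases or telophases. Treat sham and irradiated monolayers from an hour before exposure through fixation, alongside a vehicle pair.

Leave EdU in throughout. Score only unlabeled interphase nuclei in the lower peak, since cells that slip from arrest retain doubled DNA. Aim for 200 per group in each of three experiments, and subtract the corresponding sham's positive fraction. Check RPA for resection, and verify that S/G2 RAD51 foci survive treatment.

Only the response remaining under the block supports loading in G1. Whatever disappears was probably inherited. The evidence for such inheritance is slim and comes from human fibroblasts, so hamster cells could go either way.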